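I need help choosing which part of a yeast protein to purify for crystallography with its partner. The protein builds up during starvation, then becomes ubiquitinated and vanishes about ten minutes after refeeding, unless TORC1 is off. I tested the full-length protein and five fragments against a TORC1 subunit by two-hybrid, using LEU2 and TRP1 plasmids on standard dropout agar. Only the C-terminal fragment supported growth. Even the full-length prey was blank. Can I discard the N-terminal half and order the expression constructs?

Repeat the whole fragment panel with the proteasome inhibitor MG-132 in the agar before choosing any boundaries. Your plates supply the nutrients that trigger this protein's destruction, so your map may only show which fragments survive. The blank full-length prey is a warning, because it contains the very region that scored.

Rapamycin is a poor remedy. A stabilizing dose arrests the growth you need, a lower dose may leave degradation running, and either perturbs your bait's complex.

1. Autoclave three synthetic dextrose agars: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Separate selections help preserve weak signals.
2. Make 15 mM MG-132 in DMSO (7.1 mg/mL).
3. At about 55°C, add 5 mL of stock and 0.3 mL of 10% SDS per liter. This gives 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Include the SDS, since ordinary yeast absorbs little drug without it.
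4. Pour a matching set with just DMSO and SDS.
5. On every plate, spot tenfold dilutions from an OD600 of 1, including the bait with positive and negative control preys.
6. Read after three days at 30°C. A construct scores if it outgrows the negative control on the same selective plate and grows comparably on −Leu/−Trp.
7. If the controls struggle, check the drug-free set, and reduce MG-132 if it is responsible.
8. Before excluding a region, check by immunoblot that its fragment is present and that treatment raises any unstable fusion's level. The drug should not fix poor expression, vacuolar degradation or a misoriented fusion.

Design your constructs from the new map, keeping regions that score only with MG-132, since turnover may have concealed their binding. The recipe rests on qualitative evidence from one pair, so regard the dose as a starting point. Because the drug stabilizes many proteins, confirm your chosen fragment by in vitro binding before scaling up.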